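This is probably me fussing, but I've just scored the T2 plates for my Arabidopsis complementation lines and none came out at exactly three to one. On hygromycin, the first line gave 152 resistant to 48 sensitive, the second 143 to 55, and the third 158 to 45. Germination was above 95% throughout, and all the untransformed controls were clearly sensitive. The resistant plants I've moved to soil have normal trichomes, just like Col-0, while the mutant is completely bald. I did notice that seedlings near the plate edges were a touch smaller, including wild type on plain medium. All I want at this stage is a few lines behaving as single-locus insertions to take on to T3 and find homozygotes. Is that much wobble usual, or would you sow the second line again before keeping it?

That wobble is entirely usual, and I would keep all three lines without resowing. Against 3:1, your chi-square values are about 0.11, 0.81 and 0.87, all well below the 3.84 cutoff. With 200 seedlings, anything from roughly 38 to 62 sensitives is ordinary sampling, whereas two unlinked insertions would give only about 12. The restored trichomes show that the construct works, and the smaller edge seedlings most likely reflect slight drying.

To get your homozygotes:

1. Grow about 10 to 12 resistant T2 plants per line. One in three should be homozygous, so that gives you at least a 98% chance of finding one.
2. Harvest each plant separately, and let the seed dry for a couple of weeks so that it germinates evenly.
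3. Sow 50 to 100 T3 seeds per plant on hygromycin, alongside your sensitive control. Homozygous families will be fully resistant, while the others will segregate 3:1 again.
4. Keep two homozygous families per line, and check that their trichomes are still normal, as silencing sometimes appears at this stage.

If a family is hard to score on hygromycin, sow a pinch without selection and look at the first true leaves. A segregating family will be about a quarter bald.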